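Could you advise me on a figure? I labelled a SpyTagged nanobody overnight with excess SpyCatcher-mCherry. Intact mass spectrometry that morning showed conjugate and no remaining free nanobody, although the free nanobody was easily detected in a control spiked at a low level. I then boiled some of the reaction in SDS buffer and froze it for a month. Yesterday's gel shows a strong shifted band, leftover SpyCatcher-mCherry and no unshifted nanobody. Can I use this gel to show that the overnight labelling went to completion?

Yes, use it. Stored gel samples can mislead when both unreacted partners remain, because coupling may continue after boiling, possibly through SpyCatcher refolding. Your mass spectrum shows that the nanobody was already used up before denaturation, so the spare SpyCatcher had essentially nothing to react with during that month.

Present the lane beside an equally loaded unreacted nanobody reference, and calculate 1 − U/U0 as usual, where U and U0 are the unshifted intensities in the sample and reference. Report labelling as complete within the detection limit. You do not need to repeat the reaction.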